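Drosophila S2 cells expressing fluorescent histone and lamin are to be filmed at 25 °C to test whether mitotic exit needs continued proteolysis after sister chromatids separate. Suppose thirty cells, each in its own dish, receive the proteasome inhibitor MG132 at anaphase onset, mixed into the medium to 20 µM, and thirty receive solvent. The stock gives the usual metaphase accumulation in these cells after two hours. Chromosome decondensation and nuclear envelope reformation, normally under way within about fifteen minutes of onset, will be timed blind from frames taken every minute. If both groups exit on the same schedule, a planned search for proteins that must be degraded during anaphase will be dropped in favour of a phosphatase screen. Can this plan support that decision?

The decision rests on a negative result, so the plan has to show that cells left mitosis while their proteasomes were actually inhibited. That requires an active drug, a readout able to reveal a delay, and inhibition that begins before the relevant proteins are destroyed.

The readout is adequate. Blind scoring of thirty independently treated cells per group at one-minute intervals should reveal any substantial delay in a fifteen-minute process, and the solvent group accounts for the disturbance of adding liquid. The metaphase accumulation establishes that the stock is active and reaches its target in these cells.

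However, that accumulation is seen after two hours, and it would look much the same whether inhibition took two minutes or thirty to develop. The experiment needs it within the first few. Mixing brings the medium to 20 µM promptly, but the drug must still enter the cell and occupy enough proteasomes to halt degradation. Calling MG132 cell-permeable does not supply that rate. Meanwhile, the anaphase-promoting complex is already active at addition, and partial proteasome activity could be enough to clear its substrates. A lag of even five minutes might let an essential protein disappear on schedule.

The drug may well act quickly enough, but nothing stated shows this. Identical timing would therefore be expected both if exit needs no further proteolysis and if inhibition arrives too late. More cells would not separate these readings, and adding the drug well beforehand would arrest cells in metaphase.

As it stands, the plan cannot support dropping the search. I would first measure the lag in S2 cells expressing fluorescent cyclin B, using the same dose, mixing and temperature, adding drug or solvent once the signal has begun to fall. If the decline stops within a minute or two, unchanged exit timing would reasonably justify moving to the phosphatase screen. If it continues through much of the anaphase interval, the comparison is uninformative and the search for degraded proteins should stay open.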